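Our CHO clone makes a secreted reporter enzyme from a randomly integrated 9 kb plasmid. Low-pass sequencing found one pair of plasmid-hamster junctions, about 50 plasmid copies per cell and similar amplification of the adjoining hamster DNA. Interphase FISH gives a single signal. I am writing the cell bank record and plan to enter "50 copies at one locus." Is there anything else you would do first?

Hold that entry, because a plasmid-only concatemer could hide behind all three observations. It has just two hamster junctions, and depth estimates are approximate. I cannot say how likely this is in CHO cells, so test it.

Cut once within the plasmid, blot, and probe for plasmid. Head-to-tail copies run at 9 kb, whereas plasmid-hamster repeats give predictable junction bands. Multiply 50 by the proportion of signal in those junction bands. Confirm that count by fiber-FISH with differently colored plasmid and flank probes, examining roughly a hundred plasmid-positive fibers, flanked or not. Record each arrangement separately.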